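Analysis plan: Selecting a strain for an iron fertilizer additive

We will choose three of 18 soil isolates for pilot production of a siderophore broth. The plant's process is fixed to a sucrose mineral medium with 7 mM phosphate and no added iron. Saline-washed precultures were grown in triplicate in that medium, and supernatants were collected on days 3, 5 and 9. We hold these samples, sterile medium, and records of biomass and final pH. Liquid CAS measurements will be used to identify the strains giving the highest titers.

**Rationale.** A screen on one carbon source misleads when the aim is to find capable producers whose medium can be chosen later. A strain may look inactive on succinate and excel on glucose, or the opposite, and low phosphate may depress its yield. Such a search needs parallel substrates and a phosphate comparison. Here the plant's medium is fixed, and the isolates were grown in it. Performance on another feedstock could not change our selection, so we will rank the existing sucrose cultures directly.

**Procedure.**

1. We will mix sterile medium and water separately with CAS reagent and confirm that they read alike. Little interference is expected at this phosphate level. If they differ, samples and blanks will be diluted equally with water.
2. We will prepare desferrioxamine B standards in the production medium, matching any dilution applied to the samples.
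3. Reagent will be added to all samples, standards and blanks, and absorbance will be recorded at 630 nm after it stabilizes. Samples beyond the linear range will be diluted and measured again.
4. Each response will be calculated as (blank − sample)/blank, converted to desferrioxamine equivalents, and multiplied by its dilution factor.
5. We will report the mean and spread of the three cultures for each strain and day. A strain's score will be its highest daily mean, since strains can peak at different times.
6. Biomass and pH will accompany the scores. Consistently poor growth will not trigger a search for another medium, because it is a real disadvantage in this process.
7. The three highest-scoring strains will advance. As these equivalents are semiquantitative, close scores will count as ties, with the earlier producer preferred.

**Scope.** The ranking will describe production in the plant's medium. Unselected isolates will be recorded as lower-yielding under those conditions.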